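A doubled ratio of phosphorylated to total AKT reads like doubled phosphorylation. Yet long treatment with ATP-competitive inhibitors can deplete this kinase, for unknown reasons, and halving the total would double the ratio by itself. I'd need actin to tell.

Mouse ears set a similar trap. Repeated ultraviolet exposure adds deep pigment to one face while the shaded face, unexplainedly, loses some. Comparing faces overstates the gain, which takes sham-irradiated animals to reveal. In both, the treatment reaches the yardstick.

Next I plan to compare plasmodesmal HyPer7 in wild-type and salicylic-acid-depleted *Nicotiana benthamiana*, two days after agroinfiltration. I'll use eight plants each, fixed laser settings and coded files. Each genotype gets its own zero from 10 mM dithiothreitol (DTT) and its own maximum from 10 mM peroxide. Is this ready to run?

My zero comes from inside each experimental group, so whatever distinguishes the groups could shift it and pass for a result. Depletion corresponds to the inhibitor or the light, and the DTT reading to total AKT or the shaded face. A raised zero would make depleted leaves seem less oxidised than they are.

The analogies can't give me the direction, but it's known: DTT can oxidise HyPer7 in these plants, probably by triggering peroxide production. Normal resting ratios give no warning.

So, not ready. I'll add mock infiltrations, read at three minutes, and drop DTT wherever it doesn't lower the ratio. I'll try plasmodesmata-targeted ascorbate peroxidase as the floor, verified against leaves lacking it, and never add DTT on top, since that raises the ratio too. If it fails and the maxima match, both genotypes go on a scale labelled wild-type-referenced.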